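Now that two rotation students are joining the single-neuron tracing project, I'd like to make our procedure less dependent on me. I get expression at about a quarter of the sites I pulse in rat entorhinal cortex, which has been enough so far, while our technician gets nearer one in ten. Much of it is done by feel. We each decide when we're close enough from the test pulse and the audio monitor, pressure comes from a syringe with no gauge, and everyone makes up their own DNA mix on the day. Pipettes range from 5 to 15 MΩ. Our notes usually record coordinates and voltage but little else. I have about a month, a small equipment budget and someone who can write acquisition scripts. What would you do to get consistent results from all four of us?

Turn your own technique into numbers, starting with contact and pressure, the likeliest sources of the gap. Spend week one recording yourself and the technician, then standardise on your values.

- Script a live resistance display with a cue to stop, initially at 8 to 10% above baseline (a mouse value, so check against yours). Require spontaneous or current-evoked spikes before pulsing.
- Fit a manometer, starting near 20 mbar for searching and zero for pulsing.
- Freeze single-use aliquots of one endotoxin-free DNA mix, using your recipe. Check everyone's diluent, since saline or ACSF may give poorer expression than potassium gluconate internal despite good contacts.
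- Accept only a narrow pipette range, such as 8 to 12 MΩ.
- Automatically log operator, resistance, pressure, depth and pulse current, then add histology.

Train with dye in slices in week two for immediate feedback, then alternate operators within animals. Aim for about 40 sites each, treating small differences as noise. If someone still lags, swap pipettes and watch their approach.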